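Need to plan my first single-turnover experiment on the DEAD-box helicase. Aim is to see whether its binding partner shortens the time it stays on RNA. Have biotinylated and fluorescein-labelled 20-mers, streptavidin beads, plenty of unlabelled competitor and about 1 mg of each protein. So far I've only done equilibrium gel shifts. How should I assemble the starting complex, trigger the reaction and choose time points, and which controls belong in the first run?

Preform the complex on the fluorescein RNA, then chase with unlabelled competitor, with or without partner. Follow polarization if you have a suitable reader.

Mix 10 to 20 nM RNA with enough helicase to bind about 80%, judging from your gel shifts. Use 20 mM HEPES at pH 7.5, 75 mM KCl, 3 mM MgCl2, 1 mM DTT, 0.01% Tween-20 and 1 mM ATP, and allow about ten minutes at 25 °C. Tight binding usually needs ATP, so don't wash it away.

Trigger with 10 to 20 µM competitor, at least tenfold over helicase, plus partner at 2 to 5 µM or matched storage buffer. Read every few seconds for five minutes, then occasionally to 30 minutes, and fit an exponential. If release is too fast, cool the reaction.

Include free RNA, partner with RNA alone, no ATP and a mock chase. Competitor added before helicase should abolish binding, and doubling the chase should leave the rate unchanged. AMP-PNP often gives a much longer-lived complex, useful for checking that you can detect retention.

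Without polarization, use biotinylated RNA on streptavidin beads and blot the released helicase at 0, 0.5, 1, 2, 5, 15 and 30 minutes. That works for half-lives above about a minute. Pilot without partner first, then centre your time points on the measured half-life.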